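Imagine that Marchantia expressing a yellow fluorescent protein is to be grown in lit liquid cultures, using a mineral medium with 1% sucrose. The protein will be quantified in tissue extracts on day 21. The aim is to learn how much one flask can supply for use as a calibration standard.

Yield equals tissue mass times measurable protein per gram, so sugar pays only if extra mass outweighs any fall in content. In one actin5-driven Physcomitrella line, 1% sucrose or glucose slashes that content within three weeks. For Marchantia, this is grounds for checking. From a single inoculum, grow three flasks with sucrose and three without, identically lit, and compare mass times content on day 21, since earlier samples could miss a late drop. Omit sucrose unless it yields more, both then and after another passage with it.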